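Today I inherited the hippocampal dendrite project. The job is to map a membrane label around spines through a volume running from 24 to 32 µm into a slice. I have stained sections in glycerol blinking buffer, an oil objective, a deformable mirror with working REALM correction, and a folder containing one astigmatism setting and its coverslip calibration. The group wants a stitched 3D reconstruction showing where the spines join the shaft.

Stitching needs trustworthy z, so I should ask whether that saved setting still encodes it at 30 µm. My buffer is close to oil in index, but the mismatch accumulates, and REALM leaves higher spherical orders behind. Those will make the spots rounder, and I could end up with flat slabs that never join.

Could I just recalibrate down there? My axial error is roughly the uncertainty in wx − wy divided by its slope against z. Measuring a poor slope will not steepen it. I need more astigmatism as I go deeper.

I will simulate spots for each plane with our indices and NA, refocus, and take out only the modes we correct. Then I will sweep the astigmatism, run our fitter, and keep whichever amplitude reproduces the coverslip curve. Another lab's values would reflect their optics.

On the microscope, I will pre-correct spherical aberration, run REALM, and add each plane's amplitude. After correcting drift and focal shift, I want to see hollow shafts that coincide in overlapping planes before I trust any spine.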